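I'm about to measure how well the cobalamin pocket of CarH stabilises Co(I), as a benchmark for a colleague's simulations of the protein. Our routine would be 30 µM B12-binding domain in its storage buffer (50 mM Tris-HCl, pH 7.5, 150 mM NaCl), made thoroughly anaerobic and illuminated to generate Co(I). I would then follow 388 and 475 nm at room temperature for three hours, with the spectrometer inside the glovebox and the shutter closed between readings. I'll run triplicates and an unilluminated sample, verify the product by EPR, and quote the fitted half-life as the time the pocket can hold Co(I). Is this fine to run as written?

The fitted half-life will describe every route by which Co(I) disappears in the cuvette, while the simulations presumably describe the pocket. The two are comparable only if the surroundings contribute little.

Oxygen is the obvious competing route, but thorough deoxygenation and measurement inside the glovebox make it a smaller concern. The closed shutter limits further photochemistry, and the dark sample covers drift and thermal breakdown of the starting material. The two wavelengths suitably follow loss of Co(I) and growth of Co(II). EPR can confirm the latter, although Co(I) itself is silent and the spectrum will not identify what oxidised it.

The buffer remains untested. Cob(I)alamin is a strong enough reductant to be oxidised by protons, so removing oxygen does not remove every oxidant. At pH 7.5, roughly four fifths of the Tris is protonated, giving about 40 mM of a potential proton donor, more than a thousandfold excess over protein. If that donor, or a trace oxidant carried with it, can reach the cobalt, it could set the decay rate. Triplicates would reproduce this faithfully, and the unilluminated sample could not reveal it because it contains no Co(I).

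Buffer-dependent decay is a plausible risk rather than a certainty, but it bears directly on the number being claimed, so one addition is warranted. Repeat the measurement at substantially lower Tris concentration and in a different buffer, such as phosphate, holding pH and ionic strength constant. If the half-lives agree, quote the value with its conditions as a reasonable benchmark. If they differ, report the longest as a lower bound on how long the pocket can hold Co(I), and do not ask the simulations to reproduce the storage buffer value.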